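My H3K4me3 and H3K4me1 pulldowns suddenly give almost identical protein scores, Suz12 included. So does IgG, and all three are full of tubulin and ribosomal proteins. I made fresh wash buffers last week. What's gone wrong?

Most likely your new washes lack salt or detergent, so background is swamping everything. The matching IgG points to nonspecific binding, and Suz12 is uninterpretable in these runs.

1. Remake the washes from checked stocks, typically with 150 mM NaCl for low salt and 500 mM for high, both containing 1% Triton and 0.1% SDS. Comparing conductivity with the suspect batch will quickly expose a salt error.
2. If the buffers were right, suspect aggregates. Spin the chromatin at 16,000 g for ten minutes and change tubes at the last wash.
3. If background persists, run an LC blank to check carryover and try fresh beads.

Before more MS, confirm by qPCR that H3K4me3 enriches an active promoter well above IgG and a gene desert.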